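Adding galactose makes a short chain leave an anion-exchange column earlier, while adding glycerol-phosphate makes it leave later. An enzyme that adds both in turn can thus appear idle, its products emerging with its substrate. In general, an unchanged reading cannot exclude a change between states that read alike.

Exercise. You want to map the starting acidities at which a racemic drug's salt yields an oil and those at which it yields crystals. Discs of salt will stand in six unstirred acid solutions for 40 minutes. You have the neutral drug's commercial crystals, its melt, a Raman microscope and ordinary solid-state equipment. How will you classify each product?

Solution. The quickest classifier, one band's position, would merge any phases that coincide there. The oil is like the enzyme's substrate, and a new polymorph with the same band is like its hidden product. Should one form, your map's oil region would be too large.

A melt-matching band challenges only those crystal forms you have measured. Other forms may share it and preserve the roundness of the droplets they grew in, so order needs its own test. Sample disc surface, halo and liquid separately, say at 5, 20 and 40 minutes, noting the pH. Inspect them wet by polarized microscopy or diffraction, since a racemate's crystals may be centrosymmetric and invisible to second harmonic imaging. Enter "oil" for a given place and time only when order is undetectable and the full spectrum agrees with the melt.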